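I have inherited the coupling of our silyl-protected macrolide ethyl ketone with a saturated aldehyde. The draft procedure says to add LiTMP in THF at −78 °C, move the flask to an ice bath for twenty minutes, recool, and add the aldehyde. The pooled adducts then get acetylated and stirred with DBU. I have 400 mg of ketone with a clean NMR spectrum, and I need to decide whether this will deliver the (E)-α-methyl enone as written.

The ice bath is what worries me. Enolizing a complex ketone above −30 °C can leave about a quarter of the final enone as Z. I cannot rely on DBU to funnel everything to E, or on recooling to undo the warming. I will give the ketone and LiTMP 30 minutes at −78 °C, then 20 minutes at just −50 °C by internal probe, and return to −78 °C for the aldehyde. That should strongly favor E. Precedent is narrow, so I will take a small portion through elimination first and integrate its crude β-vinyl signals.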